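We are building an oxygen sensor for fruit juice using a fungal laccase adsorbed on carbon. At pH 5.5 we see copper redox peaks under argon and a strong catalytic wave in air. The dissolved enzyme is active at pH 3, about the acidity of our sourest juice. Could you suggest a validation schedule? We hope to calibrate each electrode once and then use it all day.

First find out whether an electrode survives a visit to pH 3. Your activity assay covers only dissolved enzyme. Adsorbed protein can be permanently inactivated at an otherwise harmless acidity, apparently by changing shape on the surface, and one sour sample would then invalidate your calibration. Evidence for this is limited, so check your own enzyme and carbon.

1. Finish the essential characterisation at pH 5.5.
2. Assign fresh electrodes to pH 5, 4.5, 4, 3.5 and 3, with exposures matching a working day.
3. Measure baseline-subtracted peak areas under argon at pH 5.5 before and after exposure, and calculate after divided by before.
4. Compare with electrodes handled identically at pH 5.5 throughout. Accept only the range where recovery matches theirs, and retire electrodes that fall short.

If pH 3 fails, check the solution spectra, then repeat with a dialysis membrane and extra salt. Persistent loss despite intact dissolved enzyme implicates the carbon surface. Either buffer the juice into the accepted range or try another surface, measuring its range from scratch.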